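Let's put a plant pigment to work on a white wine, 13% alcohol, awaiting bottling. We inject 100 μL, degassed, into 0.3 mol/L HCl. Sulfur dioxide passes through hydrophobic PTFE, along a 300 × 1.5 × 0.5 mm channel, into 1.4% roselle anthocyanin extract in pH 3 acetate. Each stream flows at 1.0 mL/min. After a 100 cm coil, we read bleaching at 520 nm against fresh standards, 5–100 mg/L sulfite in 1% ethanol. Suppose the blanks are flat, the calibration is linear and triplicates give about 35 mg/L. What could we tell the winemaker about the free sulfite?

My first thought is the mismatch between 13% ethanol in the wine and 1% in the standards. Some ethanol vapour will cross the PTFE, so could it damage the pigment and mimic bleaching? The channel holds 225 μL, giving about 14 seconds of contact, and only a fraction of the ethanol in a dispersed 100 μL plug will transfer. Anthocyanins tolerate far more, being routinely extracted in acidified ethanol. To shift the answer by even 10%, solvent effects would have to equal 3.5 mg/L of sulfite, and I expect less than that from either colour changes or altered transfer.

Next I wonder whether the acid releases bound sulfite. It converts free bisulfite to SO2 almost instantly, but the main adduct, with acetaldehyde, dissociates slowly in cold acid. Releasing it takes alkali or heat. Weaker adducts may contribute a little, but seconds of exposure give them little opportunity.

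Could degassing have removed SO2? At wine pH only a few percent of the free pool is in the volatile form, so brief degassing should lose little. It would take prolonged sparging or warming to matter.

I would tell the winemaker that the wine contains about 35 mg/L free sulfite, expressed on the same basis as the standards. If that basis is SO2, this is an ordinary level for bottling a white wine; if it is sulfite ion, it equals 28 mg/L SO2. Protection depends on pH: 35 mg/L free SO2 gives roughly 1.3 mg/L molecular SO2 at pH 3.2 and 0.7 at pH 3.5. Total sulfite needs its own measurement.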